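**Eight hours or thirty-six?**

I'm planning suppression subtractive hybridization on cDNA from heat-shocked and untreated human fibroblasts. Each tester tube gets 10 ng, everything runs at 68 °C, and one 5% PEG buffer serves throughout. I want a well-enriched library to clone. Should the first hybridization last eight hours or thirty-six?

**Best answer**

Your second option assumes that more of a helpful treatment keeps helping, but yields often climb and then fall. A magnetic freezer mill can grind root more coarsely at top speed, possibly because its impactor reverses before finishing each stroke.

Your overdone setting would be time. After 36 hours, annealing has nearly stalled, and mixing the tubes won't restart it. Hybrids bearing both adapters barely form, so you risk having nothing to clone.

With that buffer, choose eight hours and accept weaker enrichment. Going past about 18 hours is worthwhile only with a more forceful second hybridization. If you can arrange that, give the first about 45 hours, pool without denaturing, raise PEG to 15% and incubate for 24 more. Don't count on extra PCR cycles as a substitute.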